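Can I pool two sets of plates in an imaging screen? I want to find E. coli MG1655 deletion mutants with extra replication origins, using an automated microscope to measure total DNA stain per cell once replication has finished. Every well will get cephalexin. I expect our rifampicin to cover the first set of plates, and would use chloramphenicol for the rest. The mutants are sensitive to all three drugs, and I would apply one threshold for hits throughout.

Pooling could give you false hits. Chloramphenicol can leave MG1655 with roughly a quarter more chromosomes than rifampicin does, still in neat whole-number classes, and a microscope will see that DNA too. Labs disagree about the gap, so measure yours first. Split three parent cultures between rifampicin (300 µg/ml) and chloramphenicol (200 µg/ml), each with cephalexin (36 µg/ml), and image them after at least four hours at 37 °C. Pool only if the means match within replicate variation. Otherwise, order enough rifampicin for every plate, confirm that replication finishes, and report that treatment.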